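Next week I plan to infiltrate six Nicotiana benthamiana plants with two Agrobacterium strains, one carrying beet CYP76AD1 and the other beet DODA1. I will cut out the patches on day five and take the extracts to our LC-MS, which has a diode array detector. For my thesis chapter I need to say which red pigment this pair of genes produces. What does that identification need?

A quick look would have me writing "betanin" beside a peak with m/z 551.1 and a 538 nm maximum, and that would be the wrong compound. With only these two genes, the leaves make a little betacyanin, mainly gomphrenin I, along with betaxanthins. Betanin appears in traces at most. A host enzyme probably puts the glucose at position 6, whereas betanin has it at position 5. The isomers share both readings, so retention time has to decide.

That makes betanin and gomphrenin I standards my first requirement. I also need control patches that additionally express the 5-O-glucosyltransferase Db5GT, since those will make betanin, and in much larger amounts.

I will run both extracts and both standards on an RP18 column at 0.6 ml/min, with 2–22% acetonitrile in 0.1% formic acid over 20 minutes. My two-gene peak should line up with gomphrenin I and separate from the control's betanin. If it lines up with betanin, I will confirm that the standards resolve before believing it. I am sourcing both standards today.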